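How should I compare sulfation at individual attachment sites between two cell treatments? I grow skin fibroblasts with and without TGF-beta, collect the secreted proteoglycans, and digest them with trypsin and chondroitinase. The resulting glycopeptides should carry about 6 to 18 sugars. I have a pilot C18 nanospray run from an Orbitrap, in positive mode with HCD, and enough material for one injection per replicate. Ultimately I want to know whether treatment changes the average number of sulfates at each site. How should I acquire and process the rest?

**Best answer:** The usual choice is polarity switching, on the assumption that positive ions shed their sulfates before being weighed. That spends scarce cycle time on negative scans, which sequence peptides poorly. Extensive loss happens during HCD, but loss in gentle nanospray appears limited. Stay in positive mode, identify peptides from fragments, and count sulfates from intact precursors.

1. Use 0.2% formic acid and about 1.8 kV. Acquire MS1 at 120,000 resolution over m/z 600–2000.
2. Fragment charges 2+ to 7+ in a three-second cycle, at 30% and 40% HCD energy and 30,000 resolution, starting at m/z 100.
3. Search semitryptic peptides with serine additions of 993.2809 + 379.1115k + 79.9568s. Here k counts disaccharides beyond the unsaturated hexasaccharide, and s counts sulfates, from zero to k + 3. Make the whole glycan a neutral loss, allowing 5 ppm for precursors and 20 ppm for fragments. Follow these increments manually for longer chains.
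4. Require three or more b/y ions, the bare peptide or a linker ladder, and m/z 362.11.
5. Subtract other modifications and adducts from the neutral monoisotopic precursor mass to obtain M. Calculate s = (M − peptide − 993.2809 − 379.1115k)/79.9568, requiring a whole-number composition within 10 ppm.
6. Exclude phosphate from the count. Phosphoxylose adds 212.0086 Da to the bare peptide, whereas sulfated xylose adds 211.9991 Da.
7. For each site and chain length, calculate the mean of s weighted by precursor peak area, and compare replicates. Treat this as a relative index, since glycoforms ionize differently.

Support for limited source loss comes from one setup without a direct polarity comparison, so check your pilot first. Overlay chromatograms 79.9568 Da apart. Separated peaks support real glycoforms, while exact tracking suggests source fragments. Decorin should show roughly one sulfate per GalNAc near the linker. If loss looks substantial, soften the source and regard existing counts as minimums.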